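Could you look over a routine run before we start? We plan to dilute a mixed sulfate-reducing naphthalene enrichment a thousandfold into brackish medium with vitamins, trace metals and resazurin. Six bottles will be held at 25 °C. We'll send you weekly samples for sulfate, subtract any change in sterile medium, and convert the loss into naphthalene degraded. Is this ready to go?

Thanks for the details. Your calculation gives one substrate all the credit for an acceptor that the whole community uses. Anything else drawing on such a total enlarges the estimate, especially while the intended contribution is slight. Calipers do this to small tumors in a mouse's cheek, where surrounding muscle gets recorded as tumor.

Your equivalent of muscle would be sulfate reduced with other donors, which sterile medium can't reproduce. You might report degradation in bottles where none has begun.

I'd hold the run for one change. In heavily diluted nitrate-reducing enrichments, growth and around 0.5 mM nitrite can come before any benzene loss, probably because other members use the vitamins. Benzene degradation actually accompanies slower nitrite accumulation. I can't assume the same timing or size for your sulfate reducers, so please check by measuring naphthalene directly in the sulfate bottles and the sterile controls. Add inoculated sets lacking naphthalene or vitamins. If sulfate falls while naphthalene holds steady, or falls similarly without naphthalene, the conversion is invalid. Until then, report the results as sulfate reduction.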